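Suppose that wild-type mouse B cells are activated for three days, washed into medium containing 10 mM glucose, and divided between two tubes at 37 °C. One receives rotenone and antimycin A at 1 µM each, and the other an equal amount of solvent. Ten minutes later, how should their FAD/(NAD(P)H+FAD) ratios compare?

A solvent effect cannot explain a difference, because both tubes receive the same amount. We are, however, predicting fluorescence from a respiratory fault, and cells with a long history of impairment can defy such predictions. B cells activated with defective mitochondrial DNA replication can stay near resting NAD(P)H and show a raised ratio, although findings vary between laboratories and need checking in any such mutant.

That reversal requires a lasting defect. These cells complete activation together, with healthy mitochondria, and differ for only ten minutes.

The ordinary prediction therefore stands. NADH continues to form, but the respiratory chain cannot oxidize it. Calculate the ratio from median intensities, and expect higher NAD(P)H and a lower ratio in the inhibited tube.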